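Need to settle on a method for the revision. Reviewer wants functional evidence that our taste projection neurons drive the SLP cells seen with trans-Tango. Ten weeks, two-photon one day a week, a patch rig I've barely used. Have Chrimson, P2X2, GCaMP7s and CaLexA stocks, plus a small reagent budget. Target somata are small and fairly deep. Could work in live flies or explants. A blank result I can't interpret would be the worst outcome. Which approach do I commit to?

Commit to Chrimson in the projection neurons and GCaMP7s in the SLP cells, imaged in explants. You get several brains per two-photon day, no movement, and easy positive controls. Patching small, deep cells is too much to learn in ten weeks, and a blank CaLexA result would tell you little.

Set up crosses now, using independent GAL4 and LexA drivers. If the targets lack a driver, use trans-Tango to drive QUAS-GCaMP and order that stock today. Feed adults 0.4 mM all-trans-retinal for three days in darkness, and dissect in dim light. Image the SLP dendrites at 920 nm and low power, giving one-second red light trains at 20 to 40 Hz, roughly 0.1 to 1 mW/mm², 30 to 60 seconds apart. Aim for eight brains plus matched controls lacking the Chrimson driver.

To make a blank more interpretable, run a parallel cross with GCaMP and Chrimson both in the projection neurons to show that they activate, and finish every brain with high potassium to show that the targets can respond. Check the transmitter too, because an inhibitory connection is easily missed in a quiet explant.

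Inhibition can also mask an excitatory connection in live flies, and possibly explants, so order blockers now. Before the potassium, retest silent brains after 15 minutes in 150 to 300 µM picrotoxin plus 50 µM CGP54626. These release spontaneous activity, so count only stimulus-locked responses absent from drug-treated controls, and report both conditions. Continued silence won't exclude a connection.

Pilot in weeks three and four, and collect through week eight. Cross P2X2 now as your backup, and switch to local puffs of 1 to 5 mM ATP if light activation fails.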